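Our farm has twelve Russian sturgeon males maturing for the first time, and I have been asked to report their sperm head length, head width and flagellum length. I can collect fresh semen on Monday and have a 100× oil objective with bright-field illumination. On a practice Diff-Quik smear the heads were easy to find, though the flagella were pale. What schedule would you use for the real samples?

I would change to Spermac. Leaving Russian sturgeon sperm longer in Diff-Quik buys you a faint flagellum at the cost of a markedly swollen head, and the fixative does not prevent this. Your practice heads may already be enlarged. Very short dips preserve the head but scarcely show the flagellum, and eosin alone presents a similar problem.

On Monday, prepare just a few slides at first:

1. Immerse them in the Spermac fixative for 5 minutes.
2. Let them air-dry at 37 °C for 15 minutes.
3. Pass them through A, B and C, allowing 1 minute and a tap-water wash for each.
4. Dry them in air and take images at 1000×.

Look at shape as well as contrast, since this recommendation has had little independent checking. Heads, including acrosomes, should be roughly 8 µm by 1.5 µm. Flagella, including midpieces, should run around 50 to 55 µm. If heads are slender and tips distinct, finish the batch and measure about 30 cells from each fish, recording those with a reacted acrosome's filament separately.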